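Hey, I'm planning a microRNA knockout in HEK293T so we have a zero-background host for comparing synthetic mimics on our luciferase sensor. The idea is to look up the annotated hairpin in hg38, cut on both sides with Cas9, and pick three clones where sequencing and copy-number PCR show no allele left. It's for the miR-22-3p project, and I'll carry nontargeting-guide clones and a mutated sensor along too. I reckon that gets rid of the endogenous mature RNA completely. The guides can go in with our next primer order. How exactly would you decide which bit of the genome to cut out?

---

Deleting one hairpin eliminates a mature microRNA only if no other locus makes it. That fails for microRNAs such as miR-16 or let-7a, but human miR-22-3p comes from a single annotated gene, MIR22, on chromosome 17p13.3. It also lacks a large family of abundant seed relatives likely to keep repressing the sensor.

HEK293T is aneuploid, so extra alleles could escape editing, and an excised fragment can invert or reinsert while remaining processable. Sequencing plus copy-number PCR addresses both possibilities when the amplicon lies within the removed segment. Mature RNA inherited from the founding cell will be diluted to insignificance during clonal expansion.

Collateral damage is the remaining consideration. The hairpin lies in the noncoding host gene MIR22HG, so its removal also alters that transcript. This could complicate a phenotypic study, but it matters little when mimics are compared within the same host, and a compact deletion spares the promoter and neighboring genes. Three clones, nontargeting controls and the mutated sensor adequately cover clonal and site-independent effects.

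The annotated hairpin is therefore the right target. Locate hsa-mir-22 in hg38, noting that it is on the minus strand, and retrieve its 85 bases with a few hundred flanking bases. Choose the most specific guide on each side that cuts roughly 20 to 80 bases outside the hairpin, removing both arms, the loop and the Drosha cleavage sites in a deletion of about 125 to 250 bases. Place the sequencing primers well outside the cuts and the copy-number assay between them. Clones passing those checks are very likely to have no endogenous miR-22-3p, so the guides can go in with the next order.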